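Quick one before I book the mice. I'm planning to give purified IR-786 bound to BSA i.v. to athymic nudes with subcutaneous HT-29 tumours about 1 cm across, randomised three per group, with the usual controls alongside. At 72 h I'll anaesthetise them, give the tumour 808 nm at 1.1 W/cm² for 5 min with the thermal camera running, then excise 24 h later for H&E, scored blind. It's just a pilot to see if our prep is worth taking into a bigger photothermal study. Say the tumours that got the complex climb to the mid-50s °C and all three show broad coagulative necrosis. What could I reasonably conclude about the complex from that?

Let's draw a treated mouse beside a control and ask what differs besides the dye. I'm taking your usual controls to include vehicle plus laser and complex without laser. Tissue absorbs some 808 nm light by itself, so could the laser alone explain the result? From a surface temperature in the low to mid-30s, we would need a rise of about 20 °C. At 1.1 W/cm² in unpigmented skin, we'd expect roughly 3 to 10 °C, ending around the upper 30s or low 40s. Five minutes there won't coagulate a tumour, whereas the mid-50s will.

Does that background really cancel? It should, provided we keep tumour size, spot size, anaesthesia and body warming alike, since these set absorption and cooling. Bound dye hardly changes the surface emissivity, so the camera reads both groups on the same footing. It does report the surface, which leaves histology to tell us how deep the damage went.

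We should also remember that HT-29 tumours a centimetre across often have necrotic cores already. That could confuse a small difference, but the controls carry the same background. Spontaneous necrosis usually spares a viable rim and cuffs around vessels, whereas thermal injury should run confluently inward from the illuminated surface. An old necrotic core also wouldn't explain the heating.

So, with laser-only tumours staying much cooler and both controls showing only background necrosis, we can reasonably conclude that your prep leaves enough absorber in the tumour region at 72 hours to cause photothermal destruction at this exposure. Three concordant animals with an effect that large justify the bigger study. We wouldn't yet have shown tumour selectivity, an advantage over free dye, that the complex stays intact, or lasting tumour control. I'd book the mice.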